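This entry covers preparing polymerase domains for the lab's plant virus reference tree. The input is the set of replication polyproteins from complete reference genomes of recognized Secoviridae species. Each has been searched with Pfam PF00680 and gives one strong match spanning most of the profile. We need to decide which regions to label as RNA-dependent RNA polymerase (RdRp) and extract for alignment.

Most people would accept the strong match and cut out that region, and here that is correct.

1. Note the origin of the inputs in your record. PF00680's source alignment has included reverse transcriptase relatives, so searches of cellular proteins can return convincing nonviral hits. Those searches call for separate RdRp and reverse transcriptase profiles and a comparison of scores. Secovirids are established RNA viruses that encode no reverse transcriptase, so that work is unnecessary for this set.
2. Accept domains that pass Pfam's gathering threshold, using hmmsearch with --cut_ga and --domtblout. The search only has to locate an enzyme already known to be present.
3. Extract each region by its envelope coordinates and label it RdRp. This keeps the neighbouring protease and helicase regions out of the analysis.
4. Align the regions and inspect the conserved catalytic motifs, because a clipped or misaligned domain can distort branch lengths.
5. Build the tree as usual, and record the Pfam release so that others can reproduce the boundaries.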